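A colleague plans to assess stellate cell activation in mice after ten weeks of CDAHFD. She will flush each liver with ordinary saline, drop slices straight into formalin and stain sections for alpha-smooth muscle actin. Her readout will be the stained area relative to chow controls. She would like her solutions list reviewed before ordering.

Her list is fine. The concern with this diet arises when live stellate cells are isolated. In the one facility from which the problem is known, those preparations consistently carry bacteria if made without antibiotics, which is why penicillin, streptomycin and gentamicin are added to buffers after the EGTA perfusion.

Her slices, however, go directly into formalin. Bacteria have no opportunity to multiply, so antibiotics would contribute nothing. She should order the usual saline and fixative and process both groups as planned.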